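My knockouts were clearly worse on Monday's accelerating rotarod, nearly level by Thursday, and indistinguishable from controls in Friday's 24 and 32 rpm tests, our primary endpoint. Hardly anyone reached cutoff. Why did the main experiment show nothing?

Most likely, the knockouts caught up through practice. Monday to Thursday served as training, so Friday measured well-learned performance, after the gap had already closed. Knockouts can gain more than controls from the same sessions, which may hide a deficit even at high fixed speeds. With hardly anyone at cutoff, a ceiling is unlikely. Plot the individual trials to separate the possibilities:

- If the groups started level on Monday's first trial and controls improved faster, that suggests slower motor learning.
- If knockouts were worse from the first trial, they may have a mild coordination deficit that they compensate for, or react more to novelty. Handling and brief low-speed habituation should reduce a novelty effect.
- If both groups fell within seconds on Friday, those speeds were too hard to separate them, and 12 to 20 rpm would be better. That would not explain Thursday's convergence, though.

Report Friday as a null primary endpoint, with its confidence interval, stating that it followed accelerating rotarod training and cannot exclude a compensated deficit. Present the week's curve as exploratory, using a mixed model with genotype by day and accounting for weight and sex.

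Next time, use naive mice, since retesting these will not recreate Monday. Run three trials daily for four days at 4 to 40 rpm over 300 s, and prespecify early performance or learning rate as primary. If fixed-speed performance is the real question, test it before any accelerating sessions. Meanwhile, try the current mice on something unfamiliar: a rapidly reversing rod, or a narrow beam or irregular ladder, where foot slips can reveal a remaining deficit.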